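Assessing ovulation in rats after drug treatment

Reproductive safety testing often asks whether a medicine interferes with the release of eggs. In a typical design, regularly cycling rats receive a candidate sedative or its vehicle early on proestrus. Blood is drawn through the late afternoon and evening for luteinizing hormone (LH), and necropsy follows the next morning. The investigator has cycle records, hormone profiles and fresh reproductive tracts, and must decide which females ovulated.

The ampulla holds oocytes only temporarily. If a treatment advances ovulation, they may have moved on by necropsy, and a female that ovulated can show both flat evening LH and an empty ampulla. A negative score therefore requires a search of the whole oviduct.

Remove each oviduct intact, with its ovary and a short length of uterus. In mice, collection falls about 16 to 17 hours after the expected LH peak. Verify the interval for your rats by confirming that concurrent controls have swollen ampullae containing cumulus-enclosed oocytes.

Place the tissue in buffered saline under a dissecting microscope. Puncture each swollen ampulla and count its contents. Where the ampulla is unswollen or yields nothing, open the entire tube with fine needles. Record how many oocytes are present and where they lie, and flag damaged specimens, from which oocytes could have escaped.

Assign each female to one of three classes. Oocytes in the ampulla indicate roughly normal timing, and oocytes further along suggest early ovulation. Two completely searched, empty oviducts mean that no ovulation was detected by necropsy, although it might have followed later.

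Evaluate LH independently, for example by defining a surge as a value above the mean plus three standard deviations of proestrous morning LH in the same assay. Then tabulate surge status against ovulation class, since the two can disagree. Vaginal cytology cannot resolve a disagreement, because estradiol produces an estrous smear even without ovulation.

The evidence for such displaced oocytes is limited and comes from stressed mice, so their frequency must be measured for the species and drug at hand. Position is also an indirect guide to timing and does not establish an early surge. Confirm a suspected advance by collecting another cohort earlier, and investigate its trigger by sampling LH frequently from dosing onward, alongside equally bled controls.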